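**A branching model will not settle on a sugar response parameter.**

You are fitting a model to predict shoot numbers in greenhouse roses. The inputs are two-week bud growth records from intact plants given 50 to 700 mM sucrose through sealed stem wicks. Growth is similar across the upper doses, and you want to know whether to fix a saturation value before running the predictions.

**Possible cause.** The upper doses may never have arrived in full. Sucrose at 300 mM or higher can crystallize along cotton despite sealing, so a delivery limit can resemble biological saturation. Look for deposits on the wicks. The shortfall is unknown, and refitting cannot recover it.

**Remedy.** Repeat the high treatments at full strength, because dropping them leaves that range untested. At the target node, remove all leaflets but the basal two. Immediately stand the freshly cut rachis, the leaf's central stalk, in a secured 1.5 mL tube of solution. Replenish it so the end stays immersed. After seven days, cut away 0.5 cm to expose fresh tissue and reimmerse promptly.

**Before refitting.** Run osmotically matched mannitol controls for each route. Fit the rachis data separately from wick data at 200 mM or less, since the injuries differ. Check uptake through both weeks by weighing reservoirs alongside an evaporation blank. The wick limit is approximate, comes from observations in a single cultivar, and probably shifts with humidity.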